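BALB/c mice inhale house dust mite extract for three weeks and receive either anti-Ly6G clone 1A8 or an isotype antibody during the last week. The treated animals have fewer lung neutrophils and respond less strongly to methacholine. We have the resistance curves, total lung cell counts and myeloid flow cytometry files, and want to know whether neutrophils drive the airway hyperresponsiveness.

Start from what the antibody binds. Neutrophils carry Ly6G, but in allergic lungs many eosinophils can too. In a simple additive picture, the drop in resistance is

D = aN + bE,

where N and E are the fractions of neutrophils and eosinophils lost, and a and b are their contributions. A positive D establishes a positive a only if bE is negligible. Confirming neutrophil depletion says nothing about that term.

First, therefore, obtain E = 1 − (treated count / isotype count), using absolute numbers. Define eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Leave Ly6G out of every gate, since injected antibody hides it and excluding positive cells discards the eosinophils at risk.

If E is near zero, a neutrophil contribution is supported. Otherwise, two unknowns require a second equation. Anti-CCR3, compared with its own isotype, supplies D′ = bE′, provided neutrophils are spared and E′ is at least E. If D′ is near zero, so is b, which again supports neutrophils. If both treatments lower resistance, avoid subtracting them, because real effects need not add. Test 1A8 in mice already lacking eosinophils.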